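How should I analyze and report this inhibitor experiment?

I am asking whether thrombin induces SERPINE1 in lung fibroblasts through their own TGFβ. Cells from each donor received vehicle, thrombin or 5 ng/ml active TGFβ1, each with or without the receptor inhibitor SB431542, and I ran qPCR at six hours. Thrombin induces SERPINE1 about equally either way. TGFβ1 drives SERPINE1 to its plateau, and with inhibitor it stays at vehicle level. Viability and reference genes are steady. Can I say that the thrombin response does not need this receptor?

Yes, for these conditions, provided your estimate is reasonably precise. An unchanged response can mislead when the inhibitor was checked only on some other transcript, since leftover signaling may still saturate a more sensitive gene. Your check was on SERPINE1 itself. The inhibitor held it at baseline against a generous, fully inducing TGFβ1 dose in the same experiment, so you can go ahead with the ordinary analysis without further titration.

1. Average the technical replicates. For each sample, subtract the mean reference gene Ct from the SERPINE1 Ct to obtain ΔCt.

2. Within each donor, calculate log2 induction as the vehicle ΔCt minus the stimulated ΔCt. For inhibitor-treated samples, use inhibitor alone as the baseline, so that a change in basal expression is accounted for.

3. Subtract thrombin's log2 induction without inhibitor from its log2 induction with inhibitor. This gives one difference per donor.

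4. Calculate the mean difference and its 95% confidence interval as mean ± t × SD/√n, where n is the number of donors and t has n − 1 degrees of freedom. Raise 2 to the mean and to each limit to express them as ratios of fold induction.

5. Look at the lower limit, which shows how large a reduction remains compatible with your data. Report it, since a nonsignificant P value alone does not establish similarity.

6. Plot all six conditions with individual donors visible, including the TGFβ1 pair, and state the inhibitor concentration and viability findings.

If the interval excludes a reduction you would care about, write: "SB431542 prevented SERPINE1 induction by TGFβ1 but did not appreciably reduce induction by thrombin, supporting independence from TGFβ type I receptor kinase activity at six hours in these cells."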